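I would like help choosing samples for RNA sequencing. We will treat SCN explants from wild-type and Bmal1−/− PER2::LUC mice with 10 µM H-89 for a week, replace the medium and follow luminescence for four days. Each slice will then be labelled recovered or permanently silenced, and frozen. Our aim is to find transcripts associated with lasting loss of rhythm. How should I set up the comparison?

Fix the labels before you freeze anything. Following chronic H-89, wild-type rhythms return as soon as the drug is washed out, whereas Bmal1−/− rhythms usually return only after a second washout. The support for this is descriptive, with no recovery rates behind it. Still, a day-four harvest would put mutants capable of restarting into your silenced group, and your gene list could simply reflect genotype or a temporary pause.

Transfer every mutant that is still arrhythmic on day four to a new dish of drug-free medium, and record for another week. Those timings are a starting choice, as the best spacing is unsettled. Give the other slices, including vehicle controls, the same transfer so that handling and culture age match at harvest.

Fit each trace's baseline and identify peaks one by one. Untreated mutant intervals average about 18 hours and vary widely, so a 24-hour criterion would also mislabel slices.

Make the comparison within genotype, and admit to the silenced group only living slices that lack repeated peaks at the end of that final week.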